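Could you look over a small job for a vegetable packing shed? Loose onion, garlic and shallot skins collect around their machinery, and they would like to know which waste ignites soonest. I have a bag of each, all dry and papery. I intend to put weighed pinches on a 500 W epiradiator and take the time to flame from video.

An ignition delay arises because fuel needs time to heat up and release enough flammable gas. Papery skins touching that disc may need almost none, making all three wastes look identical. Weaken the heating by resting them on wire gauze 1 cm above it, where a thermocouple should show 370–400 °C before loading. Expect a few seconds if they behave like grass blades, although this is only a lightly tested starting point. Try spare skins, and adjust the gap until every kind flames well after placement has finished. Use that gap throughout.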